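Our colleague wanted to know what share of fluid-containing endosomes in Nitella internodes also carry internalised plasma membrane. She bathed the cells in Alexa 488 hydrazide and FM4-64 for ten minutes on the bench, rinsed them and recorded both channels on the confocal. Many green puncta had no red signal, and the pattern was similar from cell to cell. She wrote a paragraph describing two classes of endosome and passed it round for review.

The paragraph should wait until she has loaded both dyes together on ice. A cell wall can hold back dyes according to charge and size, so simultaneous addition need not mean simultaneous arrival at the membrane. Vesicles formed in the interval carry one colour. Cold pauses endocytosis while both dyes diffuse in, and it can raise overlap from roughly half to nearly complete.

She can start from the conditions for Chara:

1. At least a day ahead, clear a chloroplast-free window by exposing a patch about 200 by 150 µm to intense blue light for three minutes.
2. Chill the cells for ten minutes in artificial fresh water.
3. Incubate for 45 minutes on ice in 2 mM Alexa 488 hydrazide plus 10 µM FM4-64. This step matters most, and adding either dye only at warming defeats it.
4. Wash in ice-cold dye-free medium, initially for ten minutes. Residual wall staining is normal, but a cell imaged immediately should have no cytoplasmic puncta.
5. Chase at room temperature for about 40 minutes.
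6. Image the streaming endoplasm through the window, fast enough to keep particles aligned between channels.
7. For each cell, divide double-labelled puncta by all Alexa-positive puncta. Report Pearson's coefficient separately, since intensities can correlate modestly even when nearly every punctum has both dyes.

She should run warm-loaded cells alongside with the same chase. If cold loading removes most green-only puncta, they were probably a staining or detection effect, however reproducible. If they remain, she should extend loading until overlap plateaus and check detection limits before proposing two classes.

The wall explanation is unproven. It rests on few cells, cold loading changes duration as well as temperature, and some sorting remains possible. For Nitella, she must establish the loading time herself and confirm that streaming and uptake recover after chilling.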